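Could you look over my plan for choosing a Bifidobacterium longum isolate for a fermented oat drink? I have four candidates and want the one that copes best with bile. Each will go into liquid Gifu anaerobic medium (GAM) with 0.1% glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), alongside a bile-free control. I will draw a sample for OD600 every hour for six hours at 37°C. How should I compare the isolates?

Before you make up the broth, cut GDCA to 0.05%. At 0.1%, it can slowly set a GAM culture solid, leaving you unable to draw the later samples. Keep the other three at 0.1%. That includes TDCA, which stays workable even though it is also a deoxycholate conjugate.

The evidence for this gelling is thin and comes from lactobacilli, so rehearse all six hours with your own isolates and medium batch. Incubate inoculated and sterile tubes of each condition, tilting and pipetting them hourly. A sterile tube that gels points to the medium, while gelling confined to cultures suggests acid production or bile salt hydrolysis. Reduce the concentration in any condition that thickens and try again. Neither a blank nor plating will rescue an unrepresentative sample.

For the real run, subtract matching blanks and calculate 100 × treated OD600 / bile-free OD600 each hour. Rank the isolates within each salt. To rank the salts themselves, add a series with all four at about 1 mM. These percentages describe relative turbidity, so any claim of killing needs colony counts.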